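In buffer containing 5 mM calcium, a human sugar-binding protein gives a much weaker signal with chemically oxidised yeast mannan than with the natural polymer. Extra calcium narrows the gap, possibly by screening charge, while leaving the natural polymer's signal unchanged. Some of the apparent defect belongs to the buffer.

Similarly, most vaginal isolates of the yeast Candida albicans look harmless to cultured cells in serum-free DMEM medium, where they form few invasive filaments. The reference strain causes damage regardless, but the others need a medium such as RPMI. Each standard recipe handicaps some of the things being compared.

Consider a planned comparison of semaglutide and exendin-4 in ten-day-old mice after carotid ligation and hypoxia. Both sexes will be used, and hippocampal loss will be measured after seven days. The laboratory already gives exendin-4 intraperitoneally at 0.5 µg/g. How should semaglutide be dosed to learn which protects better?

Copying the existing figure would test a new candidate on an old one's terms, where a poor fit can pass for poor ability. Dose corresponds to calcium or medium, exendin-4 to the favoured reference, and semaglutide to the candidate wrongly judged weak.

Here, however, adding more is the wrong correction. At 0.5 µg/g, semaglutide, unlike exendin-4, can produce hypoglycaemia within 30 minutes that lasts at least a day, along with excess deaths. This probably masks protection. Measure glucose in injured pups before injection and at 0.5, 2 and 24 hours. Titrate single doses over 0.1–0.5 µg/g, correcting falls with oral glucose, initially 2 mg/g. Select a dose that protects with normal glucose and no excess mortality.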